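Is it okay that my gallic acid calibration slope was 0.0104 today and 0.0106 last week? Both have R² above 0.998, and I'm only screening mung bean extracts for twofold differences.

Yes, that's fine. The slopes differ by about 2%, which is ordinary variation between days and far too small to affect a screen for twofold differences. Read each batch against its own day's curve, dilute any extract that exceeds the top standard, and carry on.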